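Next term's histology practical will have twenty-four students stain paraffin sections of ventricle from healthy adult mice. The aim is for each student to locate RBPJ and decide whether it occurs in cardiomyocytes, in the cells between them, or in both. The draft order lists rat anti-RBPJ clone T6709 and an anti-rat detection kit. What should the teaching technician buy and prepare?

Most people would order the listed clone, but T6709 leaves healthy myocardium nearly blank despite its RBPJ. It stains strongly after injury, which scarcely alters total-RBPJ staining.

1. Choose Cell Signaling's rabbit total-RBPJ monoclonal, because it reveals both cell populations at rest.
2. Prepare pH 9 heat retrieval, a 5% BSA block and 1:300 primary overnight at 4 °C, which work on paraffin sections.
3. Rehearse beside a T6709 sample and a no-primary slide on the class tissue, since results vary by lab.
4. Unless T6709 also stains clearly and specifically, stock the class with the rabbit antibody and anti-rabbit detection.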